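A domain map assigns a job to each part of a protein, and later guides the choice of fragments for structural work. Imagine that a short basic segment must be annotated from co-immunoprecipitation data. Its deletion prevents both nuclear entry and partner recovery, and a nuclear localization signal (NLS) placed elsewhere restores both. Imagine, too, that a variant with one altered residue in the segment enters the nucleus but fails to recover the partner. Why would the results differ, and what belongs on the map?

A borrowed NLS can mask a segment's importance, as it does for tagged VIN3 and VAL1 overexpressed in HEK293T cells. The mechanism remains conjecture: the signal may replace a contact, or importins may bridge the proteins. Base the annotation on mutants at the NLS core's third position, which importin tolerates best. Omit extra signals, verify nuclear location and repeat the co-IP. Enter retained association as "binding role unresolved", and loss despite good expression as "needed for co-IP even when nuclear". Keep the segment in structural fragments until binding has been tested directly.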